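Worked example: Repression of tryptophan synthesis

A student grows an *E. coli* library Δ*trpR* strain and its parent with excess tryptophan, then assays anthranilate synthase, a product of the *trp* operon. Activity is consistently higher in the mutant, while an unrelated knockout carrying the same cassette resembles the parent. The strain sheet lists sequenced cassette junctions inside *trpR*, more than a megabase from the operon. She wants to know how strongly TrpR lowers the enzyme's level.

A comparison between a library knockout and its parent can mislead when the deleted DNA includes part of the target gene or its control region. This is chiefly a concern for adjacent genes, especially divergent pairs, where removing the regulator can also remove the target's promoter or first codons. The strain is then effectively a double mutant.

Here, the junctions are known and lie more than a megabase from the genes encoding the enzyme. The deletion cannot have reached them or their promoter, so the student should use the strain she has and make the ordinary comparison.

She should harvest independent cultures at the same growth stage, measure initial rates within the assay's linear range, subtract the blank, and normalize to total protein. Fold repression is the mutant's specific activity divided by the parent's, reported with its uncertainty across cultures. The unrelated knockout already argues against an effect of the marker. She can interpret the higher activity as loss of repression by TrpR under these growth conditions.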